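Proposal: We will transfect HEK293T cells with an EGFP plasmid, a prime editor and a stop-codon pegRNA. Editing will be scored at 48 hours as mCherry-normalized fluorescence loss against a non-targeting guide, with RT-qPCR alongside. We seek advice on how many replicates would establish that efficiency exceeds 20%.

Review: Your control removes the agent from its target altogether. Such comparisons credit a specific activity with whatever mere presence does. In flow cytometry, likewise, omitting an antibody cannot reveal that mast cells bind even irrelevant ones. Here, any effect of bringing the editor to EGFP will count as editing, so replication could confidently pass a pegRNA that falls short.

A targeted nickase can lower reporter protein without installing an edit or lowering mRNA, so flat RT-qPCR offers no protection. Add a matched group receiving the same pegRNA with Cas9 H840A nickase lacking reverse transcriptase, to measure that background. Deep-sequence the target at 48 hours, and define efficiency as exact edits divided by all aligned reads. Choose your replicate number from the variation in that measurement.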